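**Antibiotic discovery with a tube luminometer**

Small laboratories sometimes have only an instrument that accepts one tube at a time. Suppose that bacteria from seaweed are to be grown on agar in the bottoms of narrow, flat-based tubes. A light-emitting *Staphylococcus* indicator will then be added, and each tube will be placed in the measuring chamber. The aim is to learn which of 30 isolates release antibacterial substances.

The chamber pools light from the entire culture, including its edge, just as a microplate reader does. If the indicator is set in agar, cells beside the wall may escape an antibiotic that diffuses poorly. Their glow can make a strong producer look inactive: when full brightness is ten thousand times background, a surviving 1% still reads about a hundred times background. The essential choice is therefore to apply the indicator in broth, even at some cost in brightness.

Begin with three tubes per isolate, each about as wide as a microplate well and holding 100 µL of agar. Grow them for a week at 30°C in a humid box, and maintain separate cultures for recovery. Prepare indicator-only tubes, indicator-free blanks, known nonproducers and a known producer of a hydrophobic antibiotic.

On the assay day, subculture overnight indicator 1:100 in LB at 37°C until the OD600 reaches 0.4. Dilute to 5 × 10^7 CFU/mL and then a further 1:100 in nutrient broth. Add 100 µL to every tube except the blanks, which receive sterile broth. Return the tubes to the box and measure at 24 and 48 hours.

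Living neighbors can raise or lower the glow without making antibiotics, so disregard partial reductions. Score a hit only when light is at or below the blank mean plus four blank standard deviations (SD).

Assess quality with Z′ = 1 − 3(indicator SD + blank SD)/(indicator mean − blank mean), which should exceed 0.5. These conditions come from limited microplate work, so verify that the known strains separate in tubes, and photograph some for rims. Read an indicator dilution series too, since many living cells may go undetected.

Finally, treat borderline replicates cautiously, exclude strong acidification, and confirm candidates by inhibition zones or extracts tested in broth. The outcome is a preliminary yes or no, which neither measures potency nor excludes weak production.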